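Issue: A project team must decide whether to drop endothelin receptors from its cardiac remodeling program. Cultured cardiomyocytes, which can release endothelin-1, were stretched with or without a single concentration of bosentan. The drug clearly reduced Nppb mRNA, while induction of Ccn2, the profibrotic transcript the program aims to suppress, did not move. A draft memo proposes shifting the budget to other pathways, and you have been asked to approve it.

Hold the decision until bosentan has been shown to block endothelin-driven Ccn2 in these cells. Transcripts controlled by the same ligand can reach their ceilings at very different doses. Signaling too weak to sustain Nppb could still drive Ccn2 fully, in which case the memo would discard a valid target.

Request an endothelin-1 concentration curve for both transcripts at the original sampling time, extending down to no Ccn2 response. Locate the bosentan-treated Nppb level on its own curve for a rough estimate of the activity remaining. If that amount lies on the Ccn2 plateau, the original experiment could not have revealed dependence.

Next comes the deciding test. Apply enough endothelin-1 to induce Ccn2 fully and cover plausible local release, and increase bosentan until Ccn2 is close to resting levels in healthy cells. Use that concentration in unstretched, stretched and endothelin-treated cultures, each paired with a drug-free control.

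Approve the memo's reasoning for this culture model if stretch still induces Ccn2 fully while added endothelin no longer does. If adequate blockade proves unattainable, record the target as unresolved.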